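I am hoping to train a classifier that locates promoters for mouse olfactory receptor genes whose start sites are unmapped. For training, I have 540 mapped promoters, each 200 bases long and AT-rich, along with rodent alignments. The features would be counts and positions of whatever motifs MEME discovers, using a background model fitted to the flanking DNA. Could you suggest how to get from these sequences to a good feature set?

Fix the discovery step first, because your classifier will inherit its omissions. In mouse olfactory receptor promoters, MEME with a flanking background misses the conserved homeodomain motif, which is enriched up to about twofold. A genome-wide promoter background brings out homeodomain-like motifs.

Remove near-duplicates and reserve some promoters for validation. Search the rest twice, changing only the background: a second-order Markov model from a few kilobases around your start sites, then a model from 1-kb promoters across the genome. Mask the dominant motif and TATA boxes and repeat, although masking alone does not rescue MEME's flanking-background search. Scan with published matrices for known motifs that remain absent.

For any extra AT-rich motif, rerun the genome-wide-background search on a few dinucleotide-preserving shuffles. If it scores better in real DNA, compare its counts in the reserved promoters with their own shuffles.

"Can I count on that to give me only real motifs?"

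No. How reliably such confirmation weeds out artifacts is unsettled. Build your features from known sites and from new motifs that pass both checks, and leave out the rest.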